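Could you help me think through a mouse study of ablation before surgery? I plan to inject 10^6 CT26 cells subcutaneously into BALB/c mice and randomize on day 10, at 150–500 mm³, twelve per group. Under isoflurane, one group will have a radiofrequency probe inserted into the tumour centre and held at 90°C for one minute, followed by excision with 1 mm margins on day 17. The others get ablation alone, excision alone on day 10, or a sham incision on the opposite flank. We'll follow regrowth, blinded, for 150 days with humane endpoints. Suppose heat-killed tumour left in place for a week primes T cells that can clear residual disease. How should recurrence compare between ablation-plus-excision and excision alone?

I would first set the heated volume against the tumour. At 150–500 mm³, your tumours are roughly 7–10 mm across. Heat diffuses roughly 3 mm in a minute, beyond the small zone heated directly, so expect a dead core and often a living rim. If a fifth to a third survives and doubles every three or four days, it will be back near the original viable volume by day 17. The delay therefore probably leaves a broadly comparable surgical task, although the largest tumours may be harder to clear. Meanwhile, T cell priming and expansion take roughly five to seven days, so effectors should be available when surgery reduces the burden to microscopic deposits.

The probe could also cause helpful inflammation by itself, and an incision on the opposite flank does not control for that. However, a track about 1 mm wide damages roughly 5 mm³, whereas heating kills something like 100 mm³ or more. Puncture would have to be disproportionately immunogenic to rival that, and a needle injury is unlikely to control established CT26. An unheated-probe group would sharpen the attribution, but its absence should not change your expected result.

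Finally, excision alone must fail often enough to leave room for improvement. A 1 mm margin around a fast-growing, unencapsulated tumour is narrow, so some recurrences are likely, though the rate will depend on your surgeon. If only two or three of twelve recur, even complete protection will be hard to demonstrate.

On your assumption, I would expect fewer recurrences and longer recurrence-free survival after ablation plus excision than after excision alone. Most failures should appear within several weeks, well inside your 150 days. Measure recurrence time from each group's excision date as well as from randomization, so that the week's offset is not counted as benefit, and record tumour size at surgery.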